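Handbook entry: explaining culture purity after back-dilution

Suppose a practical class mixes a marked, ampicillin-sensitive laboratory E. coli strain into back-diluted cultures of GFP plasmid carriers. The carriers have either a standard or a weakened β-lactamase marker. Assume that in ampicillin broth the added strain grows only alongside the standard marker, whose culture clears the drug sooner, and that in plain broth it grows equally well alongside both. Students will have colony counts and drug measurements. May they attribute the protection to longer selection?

Yes, they may. Mark their reports using these steps.

1. Identify what is being explained. Caution is needed when a weakened marker improves plasmid retention after GFP induction, because that benefit persists without ampicillin even though the drug also lasts longer. A drug measurement alone therefore cannot assign a cause. Here the outcome is suppression of an added sensitive strain.

2. Look at the plain broth. The added strain grows equally well beside either carrier, so the protection disappears when ampicillin is absent. This is the comparison needed to show dependence on the drug, and the exercise already includes it.

3. Have students tabulate the added strain's share of all colonies beside the ampicillin measurements. This connects suppression with the culture in which the drug persists.

4. Keep the claim to exclusion of the sensitive strain, because that is what these counts measure.

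5. Accept the ordinary explanation without asking for further cultures. Give full credit for concluding that the weakened marker protects the culture by keeping ampicillin selection active for longer.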